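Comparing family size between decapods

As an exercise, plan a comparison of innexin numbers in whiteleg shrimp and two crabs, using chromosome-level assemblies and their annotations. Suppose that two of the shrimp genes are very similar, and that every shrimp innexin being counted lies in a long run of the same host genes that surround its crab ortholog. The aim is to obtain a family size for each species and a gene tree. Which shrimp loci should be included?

Include them all. Counts become misleading when near-identical copies lie within a repeated virus and are taken for the host's own duplicates. Whiteleg shrimp do carry such an element, a nimavirus of around 280 kb, whose innexin-like genes appear to increase annotated totals. For copies of unknown context, one therefore identifies the surrounding repeat before calling them paralogs.

Here the context is already known. Each locus shares an extended set of host neighbours with its crab ortholog, placing it in ordinary host sequence outside the virus. That applies to the two similar genes as much as to the rest. Nimavirus DNA elsewhere in the assembly does not alter the origin of these loci, and reconstructing it would contribute nothing to this comparison.

Follow the standard procedure. Confirm the innexin domain in each model, keep one representative protein per locus so that splice variants are not counted twice, and align the shrimp and crab proteins. Build the gene tree, compare it with the species tree, and report the number of loci as the host family size.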